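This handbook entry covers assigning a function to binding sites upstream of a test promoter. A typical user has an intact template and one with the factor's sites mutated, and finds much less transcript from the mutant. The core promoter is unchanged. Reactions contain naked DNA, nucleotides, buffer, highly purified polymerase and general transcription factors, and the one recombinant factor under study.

Most people would compare the two templates and call the factor an activator, which is right here.

1. Check what else is present. In cells or extracts, lost expression can mean that a repressor has been unblocked, and a double site mutant is needed. These defined reactions contain no repressor, so skip that construct.
2. Run both templates with and without the factor, normalizing to a recovery control to correct for handling losses.
3. Report activation if the factor stimulates only the intact template, because that ties stimulation to its sites.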